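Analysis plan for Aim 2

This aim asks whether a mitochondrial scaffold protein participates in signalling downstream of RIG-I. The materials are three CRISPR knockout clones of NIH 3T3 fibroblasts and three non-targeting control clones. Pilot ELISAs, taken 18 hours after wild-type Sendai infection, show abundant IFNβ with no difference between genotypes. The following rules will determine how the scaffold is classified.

The pilot will not decide classification, because wild-type Sendai can elicit undiminished interferon when a partial contributor is missing. We will estimate knockout-to-control response ratios separately for wild-type Sendai, dose- and time-matched C- or V-deficient strains, Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Endpoints will be secreted interferon, IRF3 dimerisation, IL-6 for NF-κB, and early non-α4 IFNα transcripts for IRF7, each interpreted separately. Reductions with several stimuli, reversed by re-expression, will count as a contribution. Uniformly normal responses will support dispensability in this line. Such masking is documented for only one adaptor, so we assume no effect size.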